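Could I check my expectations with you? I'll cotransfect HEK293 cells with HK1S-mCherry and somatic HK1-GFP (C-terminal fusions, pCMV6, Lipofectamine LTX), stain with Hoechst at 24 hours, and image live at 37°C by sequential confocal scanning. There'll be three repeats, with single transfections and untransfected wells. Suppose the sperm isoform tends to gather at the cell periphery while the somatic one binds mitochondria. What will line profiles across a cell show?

A fusion protein goes where its targeting sequence sends it, and in hexokinase 1 that sequence is at the N-terminus. The somatic form has a hydrophobic segment that anchors it to the outer mitochondrial membrane, and HK1S has a different sequence in its place. Your C-terminal tags leave both free.

Could the fluorescent proteins be choosing the locations themselves? On their own, both spread through the cytosol and nucleus. Overexpressed mCherry can give a few lysosomal dots, but that wouldn't resemble a peripheral rim, and GFP has no affinity for mitochondria. The tags aren't a plausible source of either pattern, and sequential scanning should keep the channels well separated.

So, along a line running edge to edge through the nucleus, I'd expect mCherry to peak where the line enters and leaves the cell, with a lower cytoplasmic signal between, since the enrichment is only partial. GFP should give several irregular peaks inside those edges, wherever the line crosses mitochondria, often clustered beside the nucleus. Hoechst will form a broad central plateau where both hexokinase signals dip, as fusions of roughly 130 kDa are largely excluded from the nucleus.

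The red and green peaks should mostly fall in different places, with some overlap where the cytoplasm is thin. Heights will vary with expression from cell to cell, but each isoform should show the same pattern in the single transfections.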